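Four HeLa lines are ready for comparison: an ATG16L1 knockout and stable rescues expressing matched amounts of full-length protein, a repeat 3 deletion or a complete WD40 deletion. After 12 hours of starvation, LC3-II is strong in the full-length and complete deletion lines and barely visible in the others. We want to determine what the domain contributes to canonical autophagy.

An LC3-II band records accumulated production minus removal. Bafilomycin blocks lysosomal removal, so over a fixed exposure, with signals normalized to loading:

Flux = LC3-II with bafilomycin − LC3-II without bafilomycin.

If production stops, both terms approach knockout levels. Expect this after any single-repeat deletion, because all seven repeats form one propeller. The remnant can even prevent FIP200 binding at its retained site, making it worse than complete removal. The faint band therefore assigns repeat 3 no particular role.

If production merely starts hours late, the bands can eventually converge. Distinguishing normal, slow and inactive proteins thus requires early and late flux, measured at 0, 1, 3, 6 and 12 hours.

Starved samples cannot establish resting turnover, which complete removal may also suppress. Label with azidohomoalanine for 18 hours, chase for two, and compare retention directly between untreated lines 12 hours later. Greater retention means less degradation.

The evidence is narrow, and some labs see little harm from complete removal, so let these measurements decide for your cells.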